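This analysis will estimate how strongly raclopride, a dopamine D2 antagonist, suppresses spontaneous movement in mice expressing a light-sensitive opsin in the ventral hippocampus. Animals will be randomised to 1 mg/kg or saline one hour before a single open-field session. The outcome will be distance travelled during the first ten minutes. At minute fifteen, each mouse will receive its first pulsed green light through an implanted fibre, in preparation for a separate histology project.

The analysis will compare raclopride directly with saline. Drugged opsin-free controls are required for claims that a light response survives a drug, because at this raclopride dose even opsin-free mice increase their open-field movement during green pulses to the ventral hippocampus. Our measurement window closes five minutes before any pulse, and the outcome attributes nothing to stimulation.

We will therefore calculate each animal's distance per minute over the first ten minutes and report the raclopride mean minus the saline mean, with a 95% Welch confidence interval.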